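**Measuring faint splicing signals**

It is easy to assume that every tag in a library of RNA 5′ ends represents a real end. Yet an unmodified reverse-transcription primer generates byproducts that survive purification, possibly because the enzyme copies the primer and then switches templates.

Similarly, a fluorescent protein need not be correctly labelled. Given long enough, a dye intended for a cysteine attaches to amines, even in protein with no cysteine at all. Both procedures make something extra that passes the test for success.

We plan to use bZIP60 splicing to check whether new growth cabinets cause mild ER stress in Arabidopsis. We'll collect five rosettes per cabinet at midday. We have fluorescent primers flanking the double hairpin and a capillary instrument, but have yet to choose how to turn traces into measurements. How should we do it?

Product size is our only test of identity, so a side reaction giving that size would be counted too. Folded, unspliced cDNA is the unintended substrate here, like the primer or the amines, and a false signal could condemn a good cabinet.

PCR on unspliced bZIP60 does leave a small spliced-size peak, probably caused by the hairpins. Unlike those other byproducts, it has no established preventive measure, so correct for it.

1. Amplify genomic DNA replicates beside the samples, matching unspliced input and all PCR conditions.
2. Check both peaks for linearity by dilution.
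3. If both are linear, report 100 × (f − b)/(1 − b), where f and b are the spliced fractions for sample and genomic DNA.
4. If the unspliced peak saturates, obtain copies from a spliced RNA curve and subtract background on that scale.
5. Call splicing only above the background mean plus three standard deviations.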